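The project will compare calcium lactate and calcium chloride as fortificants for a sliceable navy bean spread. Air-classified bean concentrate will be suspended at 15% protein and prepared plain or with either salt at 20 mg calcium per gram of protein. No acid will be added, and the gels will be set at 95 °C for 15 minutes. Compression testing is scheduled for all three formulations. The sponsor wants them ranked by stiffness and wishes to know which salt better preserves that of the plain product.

**Primary outcome.** The ranking will be based on the small-strain storage modulus, G′. Compression hardness is measured at large deformation, where voids concentrate stress, and it can give a different answer. In unacidified, heat-set gels of air-classified pea, lentil and faba bean, calcium chloride lowers hardness while G′ shows no clear change. Whether navy bean or the lactate salt behaves likewise cannot be assumed, so the comparison will be made directly.

**Samples.** One batch of suspension will be divided into replicate portions for the three formulations. Heating, cooling and test temperature will be the same throughout. Each formulation will supply gels for rheometry, compression and sectioning.

**Modulus.** A strain sweep will locate the linear range for each formulation. G′ will then be recorded at 1 rad/s, using a strain that lies within all three ranges.

**Hardness.** Pieces of equal dimensions will be compressed at the same speed to the same depth. Peak force will be tabulated under the heading of hardness.

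**Cut faces.** Untested gels will be sectioned and photographed at a common scale. Specimens will not be excluded as faulty because they contain voids. Retained air could account for softening, but so could a coarse, brittle network, and neither the photographs nor a steady G′ would distinguish them.

**Comparison.** For each salt, the difference from the plain gel will be estimated separately for G′ and hardness, with confidence intervals, and presented beside the photographs. A fall in hardness with steady or rising G′ will mean that hardness is not tracking small-strain stiffness for that salt. The formulation will then be described as having lower hardness. The words "less stiff" will be reserved for a fall in G′.

**Recommendation.** The sponsor will receive both rankings, and the salt that keeps G′ closer to the plain value will be named as better preserving stiffness.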